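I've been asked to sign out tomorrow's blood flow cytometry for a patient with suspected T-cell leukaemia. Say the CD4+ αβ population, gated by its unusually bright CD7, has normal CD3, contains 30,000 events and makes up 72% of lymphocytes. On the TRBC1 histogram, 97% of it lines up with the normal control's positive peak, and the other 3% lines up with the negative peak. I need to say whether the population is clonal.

My first question is whether that percentage means what it seems to. A lone TRBC1 stain misleads when cells form a dim subset and someone forces them to one side of a cutoff, or treats their dimness as a clone. Here, the events sit with the control's positive or negative peak, leaving no dim subset to interpret. The usual rule applies, and this tube is enough to answer the question.

The gate rests on CD4 and CD7, so I haven't selected cells for the result I'm measuring. The event count is far above the minimum of 200. Positivity below 15% or above 85% indicates clonality, and 97% comfortably clears the upper limit.

To say what the clone means, I'll weigh its size, phenotype and clinical setting. Incidental clones are usually small and CD8+, whereas this one is CD4+, has abnormal CD7 and accounts for most of the lymphocytes.

On those figures, I'll report a clonal, TRBC1-restricted CD4+ population comprising 72% of lymphocytes, supporting the suspected T-cell neoplasm.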